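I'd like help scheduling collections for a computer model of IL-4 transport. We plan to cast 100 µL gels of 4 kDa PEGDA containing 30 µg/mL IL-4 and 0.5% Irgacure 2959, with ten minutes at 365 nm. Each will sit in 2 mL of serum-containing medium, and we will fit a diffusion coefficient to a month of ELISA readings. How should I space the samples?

Your fit assumes that what goes into the mould is still free and measurable afterwards, yet very little goes in, and it must survive reactive chemistry. A modest absolute loss, invisible with a concentrated test protein, can consume a dilute one.

Here the likely culprits are initiator radicals, which probably damage IL-4 or fasten it to the network. Expect to detect less than 2% of it on any schedule. Your model could read that flat curve as extremely slow diffusion.

To get a curve worth fitting, load the cytokine after curing. For release over weeks, cure protein-free 10% PEGDA with 5% 3-sulfopropyl acrylate potassium salt, an anionic comonomer whose binding of IL-4 your model must include. Wash for five days in PBS at 37 °C, sterilise, and rinse three times. Soak each gel for 24 hours at 37 °C in 500 µL of 2 µg/mL IL-4, and calculate uptake from what remains, corrected with a gel-free tube. Then replace all the medium at 2, 4 and 6 hours, daily until day five, and every two to five days thereafter.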